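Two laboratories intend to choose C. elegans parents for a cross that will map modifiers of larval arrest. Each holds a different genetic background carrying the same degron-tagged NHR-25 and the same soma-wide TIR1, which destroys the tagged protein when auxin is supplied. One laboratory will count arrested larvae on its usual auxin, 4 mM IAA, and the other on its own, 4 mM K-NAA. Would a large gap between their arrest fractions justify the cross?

Each count comes from one background on one auxin. Write the arrest fractions as A(IAA) and B(K-NAA). Adding and subtracting B(IAA) gives:

Gap = [A(IAA) − B(IAA)] + [B(IAA) − B(K-NAA)].

Only the first bracket compares backgrounds. The second cannot be assumed zero, since in larvae with soma-wide TIR1, NHR-25 depletion at 4 mM arrests most on IAA and none on K-NAA. Even genetically identical strains would therefore show a large gap.

Separating the brackets requires the missing measurements. Split synchronized larvae of each background among 4 mM IAA, matched ethanol, 4 mM K-NAA and plain medium, and treat the TIR1-only parents identically. Score arrest, stage and adult gonads for four days in at least 100 animals per condition. Repeat disagreements on fresh plates, and compare backgrounds within each auxin.

"Does anybody understand why the compound matters?" a student asks.

The explanation remains open, but the subtraction needs none. Set up the cross only if the backgrounds differ reproducibly on the same auxin, with healthy controls.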